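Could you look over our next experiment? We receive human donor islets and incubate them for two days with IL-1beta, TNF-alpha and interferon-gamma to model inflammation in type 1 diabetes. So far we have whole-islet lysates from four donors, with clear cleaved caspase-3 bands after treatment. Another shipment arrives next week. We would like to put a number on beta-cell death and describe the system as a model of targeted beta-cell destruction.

The usual approach is to read that band as beta-cell death, but a lysate cannot reveal which cells contributed. In mouse islets, this cytokine mix kills non-beta cells too. Even streptozotocin loses its selectivity with a modest dose increase. Mouse findings are limited and set no human thresholds, so measure selectivity in your own material.

1. Rest the shipment, then divide it between vehicle and several cytokine dilutions, including your current dose.
2. At harvest, combine dispersed islets with their supernatant to retain shed cells.
3. Apply a fixable viability dye brighter than islet autofluorescence, then fix, permeabilize and stain for C-peptide. Check that stressed beta cells still stain distinctly.
4. Count living beta, living non-beta and dead cells, leaving the dead untyped. Use beads to check comparable recovery.
5. Within each donor, divide each type's living percentage of all cells, dead included, by its vehicle percentage.

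Claim targeted destruction only where the beta-cell ratio falls and the non-beta ratio stays near one. If no dilution achieves that, report both ratios and call it general islet injury.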